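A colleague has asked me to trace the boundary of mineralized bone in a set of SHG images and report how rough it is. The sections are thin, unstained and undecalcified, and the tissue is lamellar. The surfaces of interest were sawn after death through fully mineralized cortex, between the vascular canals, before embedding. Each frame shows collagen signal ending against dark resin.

Can I take the end of the signal as the end of the mineralized bone? That goes wrong at forming surfaces, where deep osteoid can shine more strongly than mature bone despite having few fibrils, perhaps because mineral dampens SHG. There the visible edge lies beyond the mineralization front, and I would need a registered mineral map of the same section to separate them.

These surfaces, though, were made by a saw passing through fully mineralized tissue after death. No cells could have deposited osteoid on them afterward. The collagen and the mineral stop at the same cut, so the ordinary reading is right, and I have no reason to book mineral mapping.

I will measure background in the resin, choose one threshold rule, and apply it to every frame. After extracting each contour, I will inspect it against the raw image, since lamellar orientation can make some stretches faint. Then I will subtract the overall slope of the cut and report the root mean square deviation as roughness, together with the optical resolution.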